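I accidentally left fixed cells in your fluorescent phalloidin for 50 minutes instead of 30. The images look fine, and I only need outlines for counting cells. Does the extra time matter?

No, the extra 20 minutes doesn't matter. Phalloidin staining of fixed cells commonly runs for 20 to 60 minutes, and at most you might get slightly brighter staining or a little more background. Since your outlines look fine, go ahead and count.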